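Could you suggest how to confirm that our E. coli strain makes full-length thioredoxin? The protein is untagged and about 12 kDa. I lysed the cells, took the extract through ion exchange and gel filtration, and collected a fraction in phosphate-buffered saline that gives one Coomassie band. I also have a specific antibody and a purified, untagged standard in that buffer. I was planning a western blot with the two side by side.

Your plan is sound. Whole-cell lysate can slow a small protein, so a crude sample would need a standard mixed into target-free lysate. Your sample has been purified and shares the standard's buffer, which leaves no lysate to cause a shift.

Heat similar amounts of each in the same reducing sample buffer, run them in adjacent lanes beside a ladder, and blot. An antibody-reactive band level with the standard supports full-length thioredoxin, within the gel's resolution. If you see a reproducible offset, investigate it as a difference between the proteins.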